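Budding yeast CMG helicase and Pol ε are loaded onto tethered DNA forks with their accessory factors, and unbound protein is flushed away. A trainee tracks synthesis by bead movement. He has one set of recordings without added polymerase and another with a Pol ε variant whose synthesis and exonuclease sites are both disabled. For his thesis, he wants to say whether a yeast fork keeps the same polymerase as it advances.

Question 1. If both sets give similar run lengths, has he excluded displacement?

Answer. He has not. Length follows L ≈ v/(k₀(c) + k_ex·c), with speed v, variant concentration c, spontaneous stopping rate k₀ and displacement constant k_ex. If the variant binds and steadies CMG, k₀ falls, which can hide displacement or even lengthen runs. Whether this happens with CMG needs testing, for example by measuring unwinding with and without the variant.

Question 2. Which missing recording matters most?

Answer. He needs active Pol ε at the variant's concentration. Both proteins should offer the same binding contacts, but only one can continue synthesis after a swap. Shorter uninterrupted runs with the variant point to exchange, whereas an equal gain with both points to stabilization.

Question 3. Suppose saturating variant halts a bulk reaction. Does that prove eviction?

Answer. No, because it may simply fill vacancies. He should sample over time. Products that elongate normally and then stop near the unchallenged single-molecule length, totaled across pauses, suggest that the resident left by itself before being replaced.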